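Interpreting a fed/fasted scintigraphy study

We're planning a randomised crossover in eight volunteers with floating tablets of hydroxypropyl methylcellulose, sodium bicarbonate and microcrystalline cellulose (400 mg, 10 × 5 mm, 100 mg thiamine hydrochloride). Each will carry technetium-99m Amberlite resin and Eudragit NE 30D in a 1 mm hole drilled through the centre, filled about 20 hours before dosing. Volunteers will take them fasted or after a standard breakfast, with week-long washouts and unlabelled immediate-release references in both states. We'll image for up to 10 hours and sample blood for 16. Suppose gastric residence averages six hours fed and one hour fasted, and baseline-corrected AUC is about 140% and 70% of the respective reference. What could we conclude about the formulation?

If this study misled me despite clean references, I would first suspect the drilling, since no arm tests an intact floating tablet. A 1 mm hole through a 10 × 5 mm tablet removes about 1% of its volume, though. It is plugged, and the surrounding hypromellose swells into a sealing gel. To produce these differences, it would have to cause sinking, splitting or substantially faster release, which seems unlikely.

Next I would wonder whether the images really followed the tablet. Twenty hours leaves about 10% of the technetium activity, and about 3% remains at the last image. That is predictable and manageable by specifying activity at dosing. The resin and latex should retain the label, and substantial leakage would appear as a spreading signal.

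The likelier mistake would be crediting buoyancy for all the retention. A fed stomach can hold an ordinary swelling tablet of this size for several hours, especially if further meals follow, and immediate-release references cannot separate those effects. That limits the mechanism I could claim, but leaves the measured performance intact.

I would conclude that the formulation's retention and absorption advantage depend on food. After breakfast, it stays about six hours and gives roughly 40% more exposure than the fed reference, consistent with gradual delivery to thiamine's saturable uptake in the upper small intestine. Fasted, it leaves in about an hour and gives roughly 30% less, probably because it passes that region before release is complete. It does not resist fasting emptying, and showing that floating contributes when fed would require a matched non-floating tablet.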